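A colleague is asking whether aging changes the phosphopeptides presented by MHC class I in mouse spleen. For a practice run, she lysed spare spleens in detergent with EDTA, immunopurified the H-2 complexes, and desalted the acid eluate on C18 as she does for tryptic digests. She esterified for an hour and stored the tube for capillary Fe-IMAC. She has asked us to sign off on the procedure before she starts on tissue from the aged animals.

The desalting most needs changing. Hydrophilic ligands may never stick to C18, whereas detergents and polymers do, and later suppress electrospray. A short peptide list could then be mistaken for sparse presentation. Hydrophilic interaction chromatography (HILIC) retains polar peptides and sheds much of the contamination. Her procedure also leaves DNA that can plug the capillary, and its long esterification promotes side reactions. We recommend this revision.

Leave out EDTA, which ties up magnesium, and add Benzonase at 100 U/mL with 2 mM MgCl₂ during lysis. Mix phosphopeptide standards into the immunopurified material to monitor losses and ester formation, then dry it.

Build the HILIC tip by spinning 10 µL of polyhydroxyethyl aspartamide (12–20 µm, 200 Å) onto a glass fiber plug at 350 × g. Make a loading buffer of 90% acetonitrile and 20 mM ammonium formate at pH 3. Pass through 100 µL portions of 0.5% formic acid, loading buffer, 200 mM ammonium formate, and water, finishing with two of loading buffer.

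Redissolve the sample in 10 µL of 200 mM ammonium formate before adding 90 µL acetonitrile. Apply it and wash with 100 µL loading buffer. Recover peptides with two 100 µL portions of 50% acetonitrile/0.2% acetic acid, avoiding unbuffered formic acid because it dislodges retained proteins. Inspect a little by LC-MS for polymers, β2-microglobulin, and peptide abundance to set the enrichment input.

Evaporate the rest, then evaporate from methanol twice. Under a fume hood, block carboxylates with 80 µL anhydrous 3 M methanolic HCl for only 15 minutes, dry, and repeat. Deliver the esters to Fe-NTA at 0.5 µL/min in 50 µL of equal parts methanol, acetonitrile, and 0.01% acetic acid. Specify +14.0157 Da on Asp, Glu, and C-termini when searching.

The case for HILIC rests on limited evidence from total human ligands. Clean samples, or C18 run with trifluoroacetic acid, may show less difference, so she should test both on halves of a spare eluate.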